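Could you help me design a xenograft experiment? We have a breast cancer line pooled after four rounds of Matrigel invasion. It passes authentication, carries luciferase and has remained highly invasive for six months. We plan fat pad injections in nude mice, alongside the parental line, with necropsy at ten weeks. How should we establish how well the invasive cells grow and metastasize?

Your cells will go through many generations between the last time you characterize them and the time you score them. Whenever a mixed population multiplies, its best-suited members gain ground, and the measurement increasingly describes them. Virologists meet this when a defective self-copying viral RNA seems healthy because wildtype copies have replaced it within days, while the reporter keeps shining.

Your pool probably retains parental-like cells, and these will glow and pass authentication too. If the mouse favors them, you will credit the invasive cells with growth they never achieved. Six months of stable invasion is no protection: such a line can hold many parental-like cells, which can produce almost every tumor and metastasis.

Before injecting, therefore, find a heritable difference between the populations, starting with DNA content and copy number. Sort any distinct DNA peaks and profile them separately. Measure the selected cells' share of the actual inoculum, then keep unfixed tissue from every lesion, freezing some for DNA. Stain nuclei with DAPI, exclude mouse stroma, and compare each lesion's share with the starting value. Confirm ancestry with a second marker, since ploidy can change, and attribute growth only to the cells you recover.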